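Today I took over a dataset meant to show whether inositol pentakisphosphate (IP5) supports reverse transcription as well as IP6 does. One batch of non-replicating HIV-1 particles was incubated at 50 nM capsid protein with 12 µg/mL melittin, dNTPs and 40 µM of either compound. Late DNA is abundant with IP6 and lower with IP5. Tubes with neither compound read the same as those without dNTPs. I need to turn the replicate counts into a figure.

These counts arise when melittin opens the envelope, nucleotides reach the core, and the capsid survives long enough for reverse transcriptase to make late products. They can therefore report how well an additive supports the capsid, provided nothing else is doing that job.

Could something else be doing it here? With melittin under about 2.5 µg/mL at this input, late DNA can appear without IP6, perhaps because membrane still protects the core. That boundary is only loosely established, but these reactions used 12 µg/mL, and the unsupplemented tubes sit at background while the IP6 tubes work well. The dependence I need is already there, so I have no reason to retitrate melittin.

I will subtract the no-dNTP background, divide late copies with IP5 by late copies with IP6 within each replicate, and plot those fractions with their mean and spread. I will show the controls alongside. Any fold increase over the unsupplemented tubes will use unsubtracted counts and be marked as a lower bound. If the replicates agree, I will report that IP5 supports less late synthesis than IP6 at 40 µM.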